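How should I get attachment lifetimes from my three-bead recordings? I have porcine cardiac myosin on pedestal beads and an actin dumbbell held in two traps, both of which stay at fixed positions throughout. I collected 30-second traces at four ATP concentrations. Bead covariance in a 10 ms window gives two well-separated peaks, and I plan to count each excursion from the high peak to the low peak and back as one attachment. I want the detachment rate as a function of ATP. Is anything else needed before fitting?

A result obtained by hastily joining closely spaced events would overstate your lifetimes, because it would count real rebindings as continuous attachments. Your plan is right as it stands.

Joining is needed when isometric feedback steers a trap and covariance rises briefly while myosin remains bound. In that case, you merge across gaps that are shorter than twice the window and show no return of motor-bead force to baseline. Your traps never move, so there is no feedback and that reason for merging is absent. The force test may also discriminate poorly with stationary traps.

Go ahead with the usual analysis. Fit two Gaussians to each trace's covariance values, and accept excursions from the unbound mean to the bound mean and back. Refine the start and end times at the threshold that minimizes overlap between the distributions. Discard events shorter than your 20 ms dead time, which is twice the window.

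Then fit each ATP concentration with that cutoff included. For a single exponential, the rate is 1/(mean retained duration − 0.020 s).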